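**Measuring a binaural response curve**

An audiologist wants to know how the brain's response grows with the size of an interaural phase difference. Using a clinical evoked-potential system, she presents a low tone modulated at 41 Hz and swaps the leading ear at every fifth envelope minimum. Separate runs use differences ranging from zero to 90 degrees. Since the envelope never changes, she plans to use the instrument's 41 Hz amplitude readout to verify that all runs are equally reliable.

She should modulate at 82 Hz and keep the same 8.2 swaps per second. Regular swapping evokes a response with harmonics, and the fifth falls exactly at 41 Hz. As the binaural response changes across runs, her quality measure may change with it. Although single phase changes can suppress the envelope response, periodic ones may modestly enlarge its measured peak. Around 80 Hz, little harmonic energy should remain.

Each phase size needs interleaved controls with equal jumps that are identical in both ears. She should export epochs containing whole switching cycles, average their complex spectra, and inspect the harmonics, especially 8.2 Hz above and below the modulation rate. Switching peaks comparable to the difference from control make overlap plausible. Their magnitudes cannot simply be subtracted, because the components add according to phase. In that event, controls provide the envelope measure, while nonharmonic noise and rejection rates indicate quality.

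Evidence for the increase is limited and its cause is unconfirmed, so this inspection is worthwhile with any new rate, montage or patient group.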